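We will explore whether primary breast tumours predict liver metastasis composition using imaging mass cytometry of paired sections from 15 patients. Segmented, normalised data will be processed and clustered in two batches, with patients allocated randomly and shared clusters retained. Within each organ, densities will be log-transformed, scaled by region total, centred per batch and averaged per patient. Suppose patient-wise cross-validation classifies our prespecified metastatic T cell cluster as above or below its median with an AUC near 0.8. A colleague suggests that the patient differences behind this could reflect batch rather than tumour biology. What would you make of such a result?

The detail that stands out is that patients are allocated to batches, so each primary tumour presumably shares a run with its own metastasis. A staining or clustering difference between runs could then shift both predictor and outcome, letting a classifier succeed by recognising the batch. Patient-wise cross-validation would not, by itself, prevent this.

For that to explain an AUC near 0.8, however, the high and low metastases would have to fall largely into different batches, and the primary tumour features would have to retain a batch signature. The design works against both. Random allocation prevents systematic sorting of patients by biology, and keeping only shared clusters excludes populations peculiar to one run. Most importantly, a multiplicative difference between runs becomes an offset after log transformation, and centring each batch within each organ removes that offset from predictors and outcome alike. Differences in spread could survive, but they would do little to determine which side of the median a patient falls on.

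Batch is therefore an unlikely explanation, and I would read the result as suggesting that primary tumour composition carries information about the relative abundance of this T cell cluster in the liver metastasis. The target was prespecified, and validation by patient keeps regions from one person out of both training and test sets. With seven or eight patients per class, the AUC is a rough estimate, appropriate to an exploratory finding worth taking to a larger cohort.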